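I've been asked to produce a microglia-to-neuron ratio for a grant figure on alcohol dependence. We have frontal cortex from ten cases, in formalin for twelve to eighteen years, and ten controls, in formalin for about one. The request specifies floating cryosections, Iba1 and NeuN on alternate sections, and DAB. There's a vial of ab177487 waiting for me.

Every case has been fixed far longer than every control. That antibody can go nearly blank by five years, which would collapse my denominator. I'll try ab104224 at 1:5,000, because it tolerates about twenty years. Experience differs between labs, so I'll check both fixation extremes first.

Taking a ratio won't cancel the remaining bias, since stains drift differently: NeuN, Iba1 and Nissl weaken, while GFAP may strengthen. With no overlap in duration, regression can't reliably separate storage from diagnosis. I need equally long-fixed controls before making this figure.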